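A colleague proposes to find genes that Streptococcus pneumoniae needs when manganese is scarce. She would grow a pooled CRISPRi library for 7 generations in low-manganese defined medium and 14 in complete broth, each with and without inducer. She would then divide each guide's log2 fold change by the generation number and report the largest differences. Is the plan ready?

Not yet. In pooled pneumococcal CRISPRi, fold changes do not scale linearly between 7- and 14-generation conditions, so division leaves differences that could pass for manganese requirements. She should match generations. Failing that, she should plot long against short values and divide only if well-counted guides follow a line of slope near two. Otherwise, she should harvest one medium at both durations, handled alike, since the cause could be biological. A mismatch that persists calls for a matched rerun or an attempt at cyclic LOESS (smooth-curve alignment), with correction-dependent hits confirmed in individual mutants.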